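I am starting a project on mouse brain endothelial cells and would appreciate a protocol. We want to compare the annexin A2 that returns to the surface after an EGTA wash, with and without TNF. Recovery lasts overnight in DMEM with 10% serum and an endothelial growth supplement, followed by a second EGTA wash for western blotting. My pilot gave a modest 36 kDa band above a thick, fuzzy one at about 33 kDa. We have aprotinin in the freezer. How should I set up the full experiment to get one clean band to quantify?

I would not rely on the aprotinin. It inhibits plasmin, but your fuzzy band may contain two products. Endothelial cultures in serum can also have a chymotrypsin-like activity that clips annexin A2 at almost the same place, and it can be the main contributor. Suppress just one enzyme and the other keeps cutting, leaving your 36 kDa measurement too low. Order chymostatin and α2-antiplasmin, and use them together.

First, remove the existing surface pool with 10 mM EGTA in Hank's solution lacking calcium and magnesium, for 20 minutes at 4°C. Keep a parallel plate unstripped, since plasmin tends to be less conspicuous there.

Next, return the cells to medium already containing 30 µM chymostatin and 0.66 µM α2-antiplasmin, with or without TNF. This is the step that matters most. Chymostatin does not last in water, so add it just before use. Up to 24 hours should be tolerated, but inspect your monolayers. On both plates, reserve wells for no inhibitor and for each one singly.

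At harvest, save the medium and elute with EGTA. Run the eluates beside lysate from stripped cells, spreading out the 30–36 kDa region, and probe for the C-terminus. If a single inhibitor narrows the fragment, moves it, or brings up a band around 31 kDa, cleavage is continuing. Quantify the TNF effect when the combination leaves no more than a trace beneath the full-length band.

Then spin the saved medium for 5 minutes at 2,000×g, spin its supernatant for 30 minutes at 17,000×g, and blot that pellet. Blocking plasmin can send more membrane-bound annexin A2 into the medium, which would affect your interpretation of recovery.

Finally, check your serum and growth supplement with a chromogenic chymotrypsin substrate, taking even weak activity seriously. Serum is the probable source, but that is unproven. The evidence is qualitative and from a single endothelial line, so let your control wells confirm it in mouse cells.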